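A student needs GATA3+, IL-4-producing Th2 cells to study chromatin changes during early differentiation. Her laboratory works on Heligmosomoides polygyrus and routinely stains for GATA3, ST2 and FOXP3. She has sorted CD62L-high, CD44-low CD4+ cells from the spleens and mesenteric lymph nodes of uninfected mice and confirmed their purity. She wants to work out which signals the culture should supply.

The usual approach is anti-CD3/CD28 with IL-4 and anti-IFN-γ, and its flaw appears when cells already primed by helminth infection are meant to become ST2+ and tissue-resident-like. Those cells need only IL-2 plus IL-33, and anti-CD3/CD28 lowers both the frequency and number of ST2+ cells. Whether that matters here follows from how a Th2 cell arises.

First, a naive cell needs T cell receptor stimulation and costimulation. Second, IL-4 induces GATA3, while blocking IFN-γ limits Th1 differentiation. In an infected mouse, priming has happened before harvest, so the culture need only support growth and supply a tissue signal.

These cells are naive and come from uninfected mice. The culture must therefore provide both early steps, and IL-2 plus IL-33 would do very little.

Go ahead with standard polarization. Plate the cells on anti-CD3 with anti-CD28, IL-4, anti-IFN-γ and IL-2, and collect chromatin at the chosen times. Around day five, confirm GATA3 expression and stain for IL-4 after PMA/ionomycin. Expect little ST2, which this project does not require.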